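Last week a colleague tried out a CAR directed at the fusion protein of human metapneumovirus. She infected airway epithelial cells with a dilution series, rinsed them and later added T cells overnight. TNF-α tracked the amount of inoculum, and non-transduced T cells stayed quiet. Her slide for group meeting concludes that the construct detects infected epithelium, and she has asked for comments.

The conclusion is premature. Infected cells keep shedding particles bearing fusion protein after rinsing, and these alone might activate the CAR and produce the same trend. She should incubate T cells with graded amounts of purified virions for 24 hours, leaving out the epithelium. Cytokine from her CAR, but none from irrelevant-CAR or non-transduced cells, would reveal particle recognition. To claim that infected cells are detected, she needs another readout, such as surface antigen staining plus specific lysis. For now, the slide should say that the stimulus could be cells, virions or both.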